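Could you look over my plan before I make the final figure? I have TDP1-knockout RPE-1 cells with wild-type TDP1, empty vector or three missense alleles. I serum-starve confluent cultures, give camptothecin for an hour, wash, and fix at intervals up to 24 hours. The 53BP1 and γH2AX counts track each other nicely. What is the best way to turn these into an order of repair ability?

Hold the figure until you have measured the breaks themselves. Your markers belong to the same pathway, so they can agree and both be wrong. An allele that loses its foci without rejoining its DNA could outrank one that actually repairs more.

Put all five lines through neutral comets, particularly your best-looking mutant. Comets may seem too insensitive to bother with, so first find a dose giving clear, unsaturated tails, starting from 25 µM for an hour. Collect before treatment, at washout and after 24 serum-free hours, with vehicle controls and parallel coverslips. Score apoptotic-looking cells apart from the rest.

In at least three independent runs, subtract vehicle from treated mean tail moment. Base your order on the 24-hour value, allowing ties, and divide it by the washout value to show the fraction remaining. Where tails outlast foci, confirm by counting fragments after premature chromosome condensation.

Support for such reversals is limited to one cell background, so your foci may prove accurate. The parallel coverslips will tell you, allele by allele.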